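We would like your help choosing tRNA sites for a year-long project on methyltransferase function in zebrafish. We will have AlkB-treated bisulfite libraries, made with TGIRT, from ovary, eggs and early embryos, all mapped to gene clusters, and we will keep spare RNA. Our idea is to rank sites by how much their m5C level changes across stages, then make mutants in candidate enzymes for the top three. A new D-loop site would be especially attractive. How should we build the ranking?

Decide which sites are eligible before you rank them, or you could spend the year seeking an enzyme for a methyl group that is not there.

Begin by writing down the base encoded by each expressed member at each site, stage by stage. Where all encode C, use C/(C+T), after the usual checks for incomplete stem conversion and over-trimming of leading Ts. Keep every mixed C/U site off the ranking for now. Expect elongator Met-CAT position 20 to be among them. It retains C in early embryos, probably because a modified U in its U20 members is misread, though the source is unresolved.

Ranking by change makes this especially risky. At a mixed site, retention is approximately f·m + (1−f)·e, where f is the proportion of transcripts encoding C, m is the part of those resisting conversion, and e is the frequency with which U members read as C. A shift in any of the three moves the signal. Position 20 misincorporation in Ala-TGC/CGC differs about twofold between ovary and eggs, so you cannot count on it cancelling between stages. Dividing by f would inflate any false signal and could push it up your list.

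Next, use the spare RNA to add untreated and AlkB-only libraries for every stage. Try to assign reads to members using differences that bisulfite leaves intact. Exclude the site itself and all other C/T differences. Count Cs for the C members and U members separately in each library. Apply a dilution correction only where that cluster's U members, in that sample, read almost wholly as T.

Finally, sort the held sites. Drop a site as an artefact if its U members read as C without bisulfite and supply all the Cs after it. List it as unresolved C retention, outside the ranking, if its members cannot be distinguished. If its C members retain C while nearby cytosines convert, check for leftover m3C and validate it independently. Add the validated sites to the all-C sites, using their levels in C members, and choose your three from that list.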